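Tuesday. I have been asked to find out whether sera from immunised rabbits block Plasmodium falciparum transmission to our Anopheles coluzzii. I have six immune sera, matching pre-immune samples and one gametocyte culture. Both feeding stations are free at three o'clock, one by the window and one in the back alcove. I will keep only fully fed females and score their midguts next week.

I will keep every cup equally dark, starting three hours beforehand, continuing under foil at both stations, and finishing after about 18 hours in opaque tubs. Darkness around the meal means more infected mosquitoes and more oocysts, so immune sera by the window could look falsely effective against controls in the alcove. A shared start time and full abdomens will not protect me, since the difference arises even with comparable meals. Support for this is limited to one colony, so I will add lit controls to check ours.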